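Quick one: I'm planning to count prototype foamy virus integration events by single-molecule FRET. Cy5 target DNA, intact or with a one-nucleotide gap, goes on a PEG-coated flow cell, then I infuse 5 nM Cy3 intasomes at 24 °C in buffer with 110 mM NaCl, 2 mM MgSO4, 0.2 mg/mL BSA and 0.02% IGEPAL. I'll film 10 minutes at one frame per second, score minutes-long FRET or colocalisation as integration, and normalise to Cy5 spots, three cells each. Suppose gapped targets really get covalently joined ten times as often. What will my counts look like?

Your scoring relies on a large difference in lifetimes. A PFV intasome that is only sampling target DNA generally leaves within seconds or less, whereas one that has completed strand transfer is covalently attached and stays put. At one frame per second, that means a few frames at most against a hundred or more.

Could intasomes that stick without joining pass as integrations? A background shared by both targets would pull the ratio towards one, but to do much it would have to rival the true count on intact DNA. At 110 mM NaCl, very few noncovalent encounters should last minutes, and with magnesium present, an intasome held productively at a gap can go on to react. Surface sticking is suppressed by the PEG, BSA and IGEPAL, and a stuck particle would also have to land on one of your sparse Cy5 spots to colocalise, or within several nanometres of the dye to give FRET. Duration is therefore a reasonable stand-in for joining here.

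Normalising to Cy5 spots takes care of differences in target loading, and incomplete Cy3 labelling costs both targets the same fraction of events. Most of your scatter will come from the smaller intact count: 25 events pooled over three cells would carry roughly 20% counting error.

You should see occasional long-lived events on intact DNA, and roughly ten times as many per Cy5 spot on gapped DNA.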